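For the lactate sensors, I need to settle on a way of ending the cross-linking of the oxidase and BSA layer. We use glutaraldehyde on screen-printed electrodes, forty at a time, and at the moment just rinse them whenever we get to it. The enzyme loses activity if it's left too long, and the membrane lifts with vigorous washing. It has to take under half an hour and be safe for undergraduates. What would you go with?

I'd use a timed dip in 100 mM glycine in phosphate buffer at pH 7.4. It's cheap, safe and caps leftover aldehydes without vigorous washing. Fixing the cross-linking time will probably help as much as the quench itself.

Hold the electrodes in a rack so that they move together:

- At the set time, dip them in PBS for 30 seconds to remove most of the free glutaraldehyde.
- Soak them in fresh glycine for 15 minutes at room temperature, using enough to cover the working areas generously while keeping the contacts dry.
- Give them two still, 3 minute PBS soaks, then store them at 4 °C.

That takes under 25 minutes. If coating all forty is slow, work in staggered groups of ten. To choose the cross-linking time, try 10, 20 and 30 minutes on a few electrodes, and take the shortest that keeps the membrane attached and gives a stable lactate response the next day.

Tris at the same concentration and pH is a reasonable substitute if that's what you have. If the membrane lifts even in still baths, let it dry longer before dipping, or quench with a drop on each flat electrode. Skip borohydride, which bubbles and can damage the enzyme. Students should still handle glutaraldehyde in a hood, with gloves and eye protection.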